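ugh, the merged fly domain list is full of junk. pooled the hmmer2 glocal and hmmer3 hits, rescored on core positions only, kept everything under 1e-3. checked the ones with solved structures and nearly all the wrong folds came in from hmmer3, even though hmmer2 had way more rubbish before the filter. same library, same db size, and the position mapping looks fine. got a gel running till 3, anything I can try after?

My best bet is that 1e-3 is too loose for HMMER3. After core rescoring, its wrong hits tend to look more significant than those from HMMER2 glocal, even with the same library and database size. Their statistics differ, and selection probably contributes: HMMER3 reports prefiltered, high-scoring fragments, while glocal reports lots of poor alignments that your filter easily removes.

After the gel, try tightening only HMMER3's cutoff 100 to 1,000 times, to 1e-5 or 1e-6. That's just a starting point, so take the hits with solved structures and plot core E-value against the fraction of the model's whole core covered, separately for each program and coloured by right or wrong fold.

- If the wrong HMMER3 hits have decent coverage but weaker scores than the right ones, it's calibration. Set each program's cutoff to the same error rate, say 1 to 5% wrong folds among kept hits, and pool afterwards. HMMER2 may need tightening too.

- If they bunch at low coverage, it's local alignment. HMMER3 can keep just a good-looking patch, while glocal makes junk face the whole core. Require about 70% core coverage, or realign those hits glocally and rescore.

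- If they score well with good coverage, look for coiled coils and low complexity, common in fly proteins. Your rescoring may have dropped HMMER3's bias correction, so restore it or mask those regions.

Hold back some solved families to check the new cutoffs. If nothing separates cleanly, use the filtered HMMER2 list for now and mark hits found only by HMMER3 as provisional.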